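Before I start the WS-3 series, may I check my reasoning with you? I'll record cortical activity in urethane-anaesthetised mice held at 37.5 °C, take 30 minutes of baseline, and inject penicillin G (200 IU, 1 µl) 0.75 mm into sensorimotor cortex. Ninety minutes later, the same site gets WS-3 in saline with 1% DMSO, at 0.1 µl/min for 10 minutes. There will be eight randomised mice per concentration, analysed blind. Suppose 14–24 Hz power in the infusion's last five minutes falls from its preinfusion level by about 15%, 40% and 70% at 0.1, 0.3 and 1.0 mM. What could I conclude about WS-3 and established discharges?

A before-and-after infusion comparison relies on a focus that stays reasonably stable and tolerates added fluid. Penicillin foci, classically studied in cats and rats, can discharge for hours, and urethane with controlled temperature provides a steady background in mice too. Some waning by 90 minutes is possible, but it should be modest over ten minutes and similar across randomised groups.

Tolerance of fluid transfers less readily, because 1 µl is substantial in mouse cortex. It could dilute penicillin, and 1% DMSO could slightly alter excitability. However, every group receives the same volume, rate and solvent. These effects might explain the whole 15% fall at 0.1 mM, but cannot explain the further 25 and 55 percentage points at higher concentrations.

The supposed results would therefore support acute, concentration-dependent suppression of established penicillin-induced activity by local WS-3, measured as 14–24 Hz power in anaesthetised mice. Keep DMSO at 1% in every dilution, and use the traces to describe whether spikes become fewer or smaller. A vehicle group would be needed to establish activity at 0.1 mM or the exact drug-attributable reductions, but the concentration trend stands without it.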